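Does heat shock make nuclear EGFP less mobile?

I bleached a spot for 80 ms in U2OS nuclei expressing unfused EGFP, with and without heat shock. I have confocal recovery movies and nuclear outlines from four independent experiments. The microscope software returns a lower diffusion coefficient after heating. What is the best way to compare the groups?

Refit both groups by simulating your 80 ms bleach and imaging delay within each nuclear outline. Slow molecules bleach deeply, so a few percent can lower a single fitted D while fast diffusion stays unchanged. Reports conflict on whether free EGFP has such a pool, so try one component first and inspect the averaged residuals, especially early on. Add a slow pool, starting at 5% and 1 µm²/s, and keep it only where it removes a reproducible mismatch. Then compare fast D and slow fraction separately, resampling your experiments for confidence intervals.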